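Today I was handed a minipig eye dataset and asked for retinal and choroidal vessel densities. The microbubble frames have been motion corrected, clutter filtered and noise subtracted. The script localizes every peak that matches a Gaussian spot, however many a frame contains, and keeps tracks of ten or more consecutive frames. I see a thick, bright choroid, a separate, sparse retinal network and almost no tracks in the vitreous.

Can I take that sparse retina as it stands? I would hesitate if the software kept only a fixed number of peaks per frame, because bright echoes can then use up the allocation and leave a faint layer underrepresented. This script accepts every matching peak. Retinal bubbles have no places to compete for, so there is no count restriction for me to lift.

Accepting everything can fill a map with false positions when the input is noisy. Here the cleaning came before localization, the vitreous is nearly clear and the two layers are distinct. I can go straight to the ordinary measurement.

I will outline each layer on the anatomical image and draw the accepted tracks on one common grid. For each outline, I will divide the number of pixels crossed by tracks by the total number of pixels. I will report those two fractions with the grid spacing, recording duration and filter settings, since these affect how much vasculature gets reconstructed. The existing tracks are all I need for this job.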